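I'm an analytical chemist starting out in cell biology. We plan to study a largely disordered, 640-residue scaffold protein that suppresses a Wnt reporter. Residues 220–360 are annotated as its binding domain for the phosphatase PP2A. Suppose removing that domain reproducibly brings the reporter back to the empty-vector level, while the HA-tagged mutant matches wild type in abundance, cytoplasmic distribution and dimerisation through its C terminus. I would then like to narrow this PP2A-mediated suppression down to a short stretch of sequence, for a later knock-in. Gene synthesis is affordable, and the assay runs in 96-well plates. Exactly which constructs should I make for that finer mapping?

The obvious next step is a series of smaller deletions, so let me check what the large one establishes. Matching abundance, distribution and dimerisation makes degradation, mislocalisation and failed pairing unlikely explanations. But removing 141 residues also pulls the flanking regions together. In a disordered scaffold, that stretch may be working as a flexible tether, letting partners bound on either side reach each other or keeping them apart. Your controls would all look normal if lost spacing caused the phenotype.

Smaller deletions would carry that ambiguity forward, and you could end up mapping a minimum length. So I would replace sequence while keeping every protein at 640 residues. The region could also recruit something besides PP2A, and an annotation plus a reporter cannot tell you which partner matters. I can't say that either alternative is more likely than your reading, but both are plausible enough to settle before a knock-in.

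If the deletion can disturb partners bound on either side, why should the sequence you want be inside 220–360 at all? It could sit next door, intact but disabled by its new surroundings, while abundance and distant dimerisation stay normal. That is only a possibility, but even a perfect equal-length scan of the domain would never touch such an element. The panel has to reach outside it.

First make HA-tagged truncations from both ends: 1–219, 1–360, 1–420, 160–640, 220–640 and 361–640. Append the C-terminal dimerisation segment to those lacking it, in case pairing is needed. If 1–219 or 361–640 suppresses the reporter, the annotated domain is not essential.

In the full protein, make thirteen consecutive scrambled or unrelated replacements of about twenty residues each. Three cover 160–219, seven cover 220–360 and three cover 361–420. Make the matching small deletions too, since a block that tolerates replacement but not deletion probably supplies spacing. Run everything beside wild type, empty vector and your original deletion.

If only a flanking block is required, and a fragment containing it works without the domain, assign suppression to that flank. An internal hit instead supports your original location. Subdivide the required block within the smallest active fragment to choose the knock-in, and only then ask whether PP2A binds there.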